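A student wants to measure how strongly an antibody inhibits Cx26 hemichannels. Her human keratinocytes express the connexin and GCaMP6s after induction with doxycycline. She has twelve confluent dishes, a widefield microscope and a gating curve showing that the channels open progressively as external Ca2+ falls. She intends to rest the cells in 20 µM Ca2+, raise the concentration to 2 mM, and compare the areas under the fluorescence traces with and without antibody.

Start these cells at 60 µM Ca2+, even though the gating curve favors going lower. Restoring Ca2+ produces a spike within 20 seconds, then a broad wave peaking at two to three minutes. The wave supplies most of the area, and preincubation at 20 µM can abolish it, leaving little signal for the antibody to reduce. It may represent amplification by intracellular stores, which deprivation could drain. That explanation is untested and the threshold is poorly established, so compare several starting concentrations and keep whichever best separates blocked from unblocked dishes.

After about 24 hours of induction, equilibrate for 15 minutes at room temperature. Image once per second, taking a 20-second baseline, F0, before raising Ca2+ to 2 mM for ten minutes. Finish with about 0.4 µM ionomycin, whose peak should clearly exceed both earlier peaks. Average F − F0 across cells, divide by the peak ionomycin rise, and integrate from Ca2+ addition until just before ionomycin.

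Use each dish once, include uninduced and 100 µM flufenamic acid controls, and confirm that unblocked dishes show both phases before judging the antibody.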